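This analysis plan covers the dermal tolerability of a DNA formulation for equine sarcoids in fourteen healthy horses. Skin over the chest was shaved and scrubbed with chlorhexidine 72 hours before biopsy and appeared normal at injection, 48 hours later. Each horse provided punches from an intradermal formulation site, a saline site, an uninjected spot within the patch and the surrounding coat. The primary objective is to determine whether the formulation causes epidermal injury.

Microscopic ulcers and dermatitis will be anticipated throughout the patch, because shaving and scrubbing injury can persist for days in outwardly normal horse skin. Since its frequency is poorly known, it will be estimated by comparing uninjected patch skin with untouched skin. A blinded reader will score the epidermis separately, and sites will be compared within horses. Similar ulceration across the patch will be assigned to preparation, and only ulceration exceeding both prepared controls to the formulation. If those controls are ulcerated, a null difference will be reported as inconclusive for epidermal safety.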